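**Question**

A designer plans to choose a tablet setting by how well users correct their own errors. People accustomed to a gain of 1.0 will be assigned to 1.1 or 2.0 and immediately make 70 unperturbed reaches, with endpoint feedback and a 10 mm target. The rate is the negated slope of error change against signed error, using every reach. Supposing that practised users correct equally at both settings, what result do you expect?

**Model answer**

The calculation treats a changing series as one uniform thing. A measurement that spans unlike portions can misrepresent the portion of interest. In fruit flies, for example, strongly male-enlarged brain regions are overlooked when measured within traditional compartments that also contain unchanged tissue.

Here the session is the badly drawn compartment, containing both gain learning and settled correction. Users at 2.0 will begin with much larger overshoots, and such same-signed errors dominate the regression and reduce the rate. I expect that setting to score lower and be wrongly judged harder to correct with.

The designer should measure correction after acquisition. For each user, grow a window backward from the last ten trials, calculating the robust mean error at every length. Select the window where that mean's 95% confidence interval is narrowest, and check that errors have levelled off near zero. Robust regression within it, including an intercept, should give similar rates for the two settings.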